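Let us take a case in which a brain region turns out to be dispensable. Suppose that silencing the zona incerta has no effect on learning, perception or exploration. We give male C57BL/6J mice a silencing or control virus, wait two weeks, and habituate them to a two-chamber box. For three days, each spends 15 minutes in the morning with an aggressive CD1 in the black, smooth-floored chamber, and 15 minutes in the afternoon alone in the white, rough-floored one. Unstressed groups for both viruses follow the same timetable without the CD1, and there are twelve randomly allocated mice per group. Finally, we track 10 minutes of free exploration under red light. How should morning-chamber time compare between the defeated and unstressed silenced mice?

If silencing leaves learning, perception and exploration intact, I can treat these as ordinary mice undergoing place conditioning. That method relies on an aversive experience, distinguishable chambers and animals that move about enough to express a choice. Social defeat was established with just this pairing, male C57BL/6J mice and aggressive CD1s, so I have no reason to doubt the aversive experience. Three 15-minute sessions should be enough to support an association.

My first concern is that the chambers are not neutral. Mice often favour dark surroundings and may prefer one floor, and defeat always happens in the black, smooth chamber. But the unstressed silenced mice meet the same chambers on the same timetable, so that preference is in both groups' baselines. To hide the difference, it would have to be so overwhelming that defeat could not shift it, or leave the controls spending almost no time on the black side. Neither is likely after habituation and under red light, which weakens the drive towards darkness. A moderate preference for black would actually leave more room to see a fall.

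I also wonder whether red light removes the cue they learned, since mice are relatively insensitive to it. That would matter if wall colour were the only difference. Here the floors differ too, and mice readily discriminate texture with their paws and whiskers, so the chambers remain recognisable even if the walls are hard to see.

I therefore expect the defeated silenced mice to spend less time in the morning chamber than the unstressed silenced mice, by about the same margin as in the control-virus groups. Their time need not fall below half of the session, because the unstressed group sets the baseline. A dispensable zona incerta would show up as an effect of defeat with no appreciable interaction between defeat and virus.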